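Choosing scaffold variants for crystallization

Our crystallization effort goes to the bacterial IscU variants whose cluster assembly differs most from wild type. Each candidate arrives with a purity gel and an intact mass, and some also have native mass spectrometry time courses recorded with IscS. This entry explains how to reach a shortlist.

1. Check each time course's buffer. Standard ammonium acetate inhibits IscS, so interesting variants could appear ordinary and be discarded.
2. Collect or repeat runs anaerobically in 200 mM ammonium formate, pH 8.0, which permits both spraying and assembly.
3. Before interpreting them, record anaerobic 456 nm traces in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, under otherwise identical conditions. The ratio of initial slopes estimates formate's remaining inhibition.
4. Shortlist variants whose ranking holds in both solutions, because a changed order suggests a buffer effect.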